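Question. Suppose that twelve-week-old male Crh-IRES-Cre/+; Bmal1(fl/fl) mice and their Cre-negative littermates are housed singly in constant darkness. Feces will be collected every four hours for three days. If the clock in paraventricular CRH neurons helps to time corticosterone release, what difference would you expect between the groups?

Model answer. The design infers from genotype that a whole population is altered. Cells that escape an intervention can sustain the population's output and hide its role. Similarly, soon after a heart attack, a mouse reporter for activated fibroblasts misses most of them, probably through lag, and blurs comparisons.

Here the escapers would be neurons that keep their clock, so the groups may look alike, wrongly suggesting that it is dispensable.

One Crh-IRES-Cre copy can leave BMAL1 and corticosterone rhythms intact, presumably through incomplete recombination. Intercross the mutants to obtain Crh(Cre/Cre); Bmal1(fl/fl) mice, in which expect roughly halved amplitude and scattered peaks. Add Crh(Cre/Cre); Bmal1(+/+) controls for knock-in side effects. Since laboratories disagree, first co-stain CRH and BMAL1 at both Cre doses.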